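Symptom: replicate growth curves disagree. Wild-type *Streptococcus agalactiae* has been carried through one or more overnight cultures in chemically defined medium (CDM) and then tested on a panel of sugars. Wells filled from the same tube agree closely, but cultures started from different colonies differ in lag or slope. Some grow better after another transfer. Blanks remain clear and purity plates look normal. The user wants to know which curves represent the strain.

Possible cause: The precultures may have changed genetically. CDM can select mutants of FabT, the fatty acid synthesis repressor, and they can reach a fifth of the population or more within one to three overnights. Independent mutations may make tubes disagree. Further adaptation only allows more selection, and the best-growing culture may be the least representative.

Remedy: Restart from the stock and eliminate every CDM overnight.

1. Streak on Todd Hewitt (TH) agar. Grow at least three colonies separately for one night in TH broth.
2. Dilute into fresh TH, harvest at about OD600 0.4, and freeze a reference pellet.
3. Wash twice with sugar-free CDM. Start the test wells and a no-sugar control at about 0.05.
4. Omit the first one or two doublings and fit the linear part of log OD. Report lag as its own measurement.
5. If there is no stable slope, insert two or three doublings in CDM on the assay day. Keep total CDM generations low, adding up log2(final OD/starting OD) across steps.

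Verification: Selection can continue in the plate, so amplify and Sanger sequence *fabT* from the inoculum and each condition's endpoint. Use whole populations, since a picked colony can conceal a mixture. Inspect for double peaks or the overlapping sequence that follows a frameshift. Estimate mutant fraction as mutant peak height/(mutant + wild-type peak heights). A clean read does not rule out variants individually below about 15–20%.

Regrow any unusually fast or late-growing culture in TH and assay it again. Physiological adjustment should disappear, whereas a mutation persists.

Limits: Support comes from only one strain background in a low-potassium glucose CDM, and adding lipids is an untested fix. For other combinations, sequence triplicates after one and three passages in CDM and TH. CDM preculture is reasonable if they stay wild type.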